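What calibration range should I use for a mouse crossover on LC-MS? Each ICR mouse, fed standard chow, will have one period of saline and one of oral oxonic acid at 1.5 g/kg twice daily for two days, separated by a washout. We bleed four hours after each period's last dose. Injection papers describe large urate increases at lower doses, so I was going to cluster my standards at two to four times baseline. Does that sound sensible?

Extend the curve below baseline, because both periods may give much the same concentration. That oral schedule appears to inhibit uricase incompletely, and four-hour urate can stay near saline levels. Pairing the samples and using a mass spectrometer will not make the biological rise any larger.

Before committing, run saline and inhibitor groups with samples at about one, two, four and eight hours. This separates a missed peak from no effect. Findings are mixed across labs, so let that pilot set your expectations.

If you need an increase, try 1.5 g/kg inosine with every dose, and pilot inosine alone too. Expect the combination to reach only around 120 µM. Start with a top standard near 300 µM, or about 50 µg/mL, and adjust both ends afterward. Urate takes one to three days to drift back, so verify baseline before the second period.

A precursor is not always necessary. Seven daily oral doses of potassium oxonate at 250 mg/kg can raise urate in Kunming mice, but the associated kidney injury could carry over between periods.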